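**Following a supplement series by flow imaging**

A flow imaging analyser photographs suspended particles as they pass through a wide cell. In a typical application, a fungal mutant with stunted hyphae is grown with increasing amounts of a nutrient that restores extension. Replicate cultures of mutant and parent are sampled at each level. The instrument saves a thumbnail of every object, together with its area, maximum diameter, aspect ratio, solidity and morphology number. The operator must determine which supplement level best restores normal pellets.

Sorting the export by morphology number is unreliable when its components oppose each other. For oval objects it approximates (solidity/aspect ratio)^1.5, whichever instrument takes the picture. A recovering pellet may become rounder while sprouting scattered bundles of normal hyphae that reduce its solidity. By calculation, an aspect ratio of 1.50 with solidity 0.96 gives 0.51, and so does 1.25 with 0.80.

Use the thumbnails to set area gates for debris, free mycelium and pellets, diluting samples that contain mats. Express pellet area as a percentage of total fungal area. Chart every parameter separately, estimating gaps from the equally supplemented parent and differences between adjacent levels, with cultures as replicates.

Base the ranking on diameter, aspect ratio and pelleted percentage, and state any ties or residual defects. Where solidity departs from the parent, use a microscope to distinguish new growth from damage or poor edge detection. This check matters because patchy recovery is documented only narrowly, in shake flasks. Count solidity only where it visibly follows recovery. Finally, confirm the order on agar using young hyphal length and length per branch.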